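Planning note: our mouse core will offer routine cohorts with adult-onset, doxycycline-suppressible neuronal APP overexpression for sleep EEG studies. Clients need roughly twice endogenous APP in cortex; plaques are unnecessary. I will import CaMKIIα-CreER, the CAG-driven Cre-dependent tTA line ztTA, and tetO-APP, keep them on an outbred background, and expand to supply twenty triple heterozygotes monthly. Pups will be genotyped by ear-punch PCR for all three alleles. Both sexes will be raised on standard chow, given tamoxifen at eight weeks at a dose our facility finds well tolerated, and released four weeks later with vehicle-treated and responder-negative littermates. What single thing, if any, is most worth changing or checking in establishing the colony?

Let's start with the size of the commitment. With three unlinked alleles, each inherited from a heterozygous parent, we get one triple in eight pups. Twenty a month means about 160 pups, or more if vehicle controls are additional. Assembling and expanding the cross will take most of a year, which is manageable provided the mice express what clients need.

Timing looks adequate. Recombination takes days and APP turns over in hours, so four weeks should allow expression to settle and tamoxifen's acute effects to fade. Standard chow leaves tTA active, as we want. Leaky recombination could start some cells early, but a few percent would add little APP beside a successful induction. The outbred background adds variance, which littermate comparisons partly absorb.

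The amount of APP is less secure. To double the cortical total, we need the transgene to match all endogenous production. If recombined neurons account for half of that production, each must reach three times its normal level. If they account for a tenth, each must reach eleven times. A well-tolerated tamoxifen dose does not tell us which case we are in. Nor can we borrow the strong expression obtained with a direct CaMKIIα-tTA driver, because here Cre only removes the stop, and the ztTA locus sets how much tTA adult neurons make. Incomplete recombination and weaker drive multiply, so a threefold shortfall in each would turn our intended doubling into about 1.1 times endogenous.

Ear-punch PCR would pass those animals, and a client would read their normal sleep as a negative result. The risk that matters is therefore a correctly genotyped colony with too little APP. Before expanding, we should put the first few triples of each sex through the planned induction and quantify cortical APP at twelve weeks against both control groups, using an antibody that recognises mouse and transgenic APP equally. We scale up only if it is near twofold.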